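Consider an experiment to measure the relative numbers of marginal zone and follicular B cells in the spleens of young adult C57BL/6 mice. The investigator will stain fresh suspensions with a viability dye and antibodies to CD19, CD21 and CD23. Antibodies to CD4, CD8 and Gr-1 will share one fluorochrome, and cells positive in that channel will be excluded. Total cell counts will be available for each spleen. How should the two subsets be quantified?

Gate live, single, CD19-positive cells that are negative in the dump channel, using the panel as designed. Within this gate, identify marginal zone cells as CD21-high and CD23-low, and follicular cells as CD21-intermediate and CD23-high.

An exclusion marker is suitable when the cells of interest lack it. CD4 fails that requirement in LEW rat spleen, where most marginal zone B cells display it, nearly half at the intensity of CD4 T cells. There, a CD4 dump discards about half of the subset or more, and T cells should be excluded by CD3 or TCR instead.

The animals here are C57BL/6 mice, whose marginal zone B cells are CD4-negative. The usual exclusion gate removes CD4 T cells and leaves both B-cell subsets available for counting, so the panel needs no alteration or extra control.

Express each subset as a percentage of the gated B cells. For absolute numbers, multiply its fraction of all live single cells by the viable count for the spleen, and report both values for each mouse.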